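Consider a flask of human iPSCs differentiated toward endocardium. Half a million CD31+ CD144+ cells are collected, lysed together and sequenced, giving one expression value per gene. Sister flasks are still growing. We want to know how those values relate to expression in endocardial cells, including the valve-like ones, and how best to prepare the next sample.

Every lysed cell contributes RNA, and both endocardial and vascular cells carry CD31 and CD144. Let their expression levels be E and V, and the vascular share be f. Assuming similar RNA content per cell, the measurement is

M ≈ (1 − f)E + fV.

Hence M/E ≈ 1 + f(V/E − 1). If f = 0.25, a gene ninefold higher in vascular cells reads threefold too high. Deeper sequencing leaves this bias intact, so we must reduce f.

That requires a vascular marker essentially absent from endocardium, which CLDN5 provides. We also want a positive marker covering valve and chamber endocardium. LEPR qualifies, whereas NPR3 fails because valve endothelium lacks it.

The resulting gate is live, single, CD144+ LEPR+ CLDN5−. Because the cells are intact, antibodies must bind extracellularly. Verify CLDN5 staining on living vascular cells, and place thresholds using fluorescence-minus-one controls. The CLDN5+ share of CD144+ cells estimates f for each batch.

Nothing here distinguishes valve from chamber cells, and purity has not been established transcriptome-wide. Check by qPCR that the collected cells have more TMEM108 and less PREX2 than the CLDN5+ fraction.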